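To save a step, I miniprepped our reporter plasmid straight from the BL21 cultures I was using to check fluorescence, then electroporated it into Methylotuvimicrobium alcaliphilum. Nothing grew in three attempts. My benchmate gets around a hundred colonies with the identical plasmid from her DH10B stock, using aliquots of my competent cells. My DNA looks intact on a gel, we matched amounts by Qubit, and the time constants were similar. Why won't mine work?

The likeliest cause is the methylation your plasmid gets in BL21. B strains naturally lack Dcm, whereas DH10B methylates the inner cytosine at Dcm sites, and both have Dam. Plasmid lacking Dcm methylation can fail completely in M. alcaliphilum, perhaps because the methylation protects sites that would otherwise be cut after entry, though that mechanism is unproven. Neither a gel nor the Qubit would show this, and with only a hundred colonies at best, you have little efficiency to spare.

The other real possibility is prep quality. BL21 is endA-positive, so its minipreps can carry nuclease that nicks or degrades the DNA during storage or once magnesium is present. They can also contain chromosomal DNA that inflates the Qubit reading. Your intact gel makes this less likely, and her results and the similar time constants largely clear the cells and salt carryover.

The fix for both is to transform 1 µL of your prep into DH10B, miniprep from a single colony, and elute in water. TOP10 is also suitable, but avoid methylation-deficient hosts such as JM110 and INV110. Electroporate the same amount as she does, with her DNA alongside as the control. That costs about two days, and you can borrow her prep if you need transformants sooner. Make a glycerol stock of the DH10B clone and keep BL21 for fluorescence checks.

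If you want to know which it was, incubate about 200 ng of each prep in restriction buffer without enzyme for an hour at 37 °C, then run them beside untreated samples. Smearing or loss of the supercoiled band in yours alone points to nuclease. If yours survives and transforms DH10B about as well as hers does, methylation is the better explanation.

Should the fresh DH10B prep fail while hers works, have the whole plasmid sequenced, since reporters can pick up mutations in an expression host, and restart from her stock. If you need many more colonies and the plasmid has oriT, conjugation from S17-1 is an option, but it takes four to five weeks, and IncP vectors can still establish poorly in the wild type, probably through competition with its native plasmid.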